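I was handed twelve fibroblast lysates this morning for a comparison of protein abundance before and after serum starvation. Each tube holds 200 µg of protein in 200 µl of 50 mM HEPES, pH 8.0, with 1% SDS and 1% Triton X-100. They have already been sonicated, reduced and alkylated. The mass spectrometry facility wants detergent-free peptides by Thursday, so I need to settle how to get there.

I should run the ordinary SP3 cleanup, using ethanol to collect the protein on carboxylate magnetic beads.

The detergent mixture reminds me of redox lysates made in MES at pH 6.0. Those fall below the usual recommendation of pH 7 or above, which tempts people to predict heavy losses and add base, although capture of roughly 90% or better is still the right expectation. My tubes are at pH 8.0. The standard guidance already covers them, so there is no pH decision to make.

I will mix each sample with 40 µl of beads at 50 µg/µl for five minutes, add 400 µl of absolute ethanol and shake for another five. After two minutes on the magnet, I will save the liquid and wash twice with 80% ethanol. Digestion goes in 50 mM HEPES, pH 7.7, with 2 µg each of trypsin and Lys-C. Then I will collect the peptides, elute again and pool. A gel of the saved liquid and a peptide assay will serve as my routine checks.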